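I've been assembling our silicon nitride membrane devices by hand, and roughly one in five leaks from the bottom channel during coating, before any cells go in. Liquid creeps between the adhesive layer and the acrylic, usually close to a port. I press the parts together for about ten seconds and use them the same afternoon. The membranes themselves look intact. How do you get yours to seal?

The likeliest cause is incomplete contact between the adhesive and acrylic. Pressure-sensitive adhesive needs firm, even pressure and time to flow, and ten seconds followed by same-day wetting is marginal. Press for 30 to 60 seconds in a flat jig with a thin silicone pad, loading the port areas while keeping force off the membrane. Then leave the devices dry for at least 24 hours, ideally lightly clamped.

The next suspect is a burr or raised lip around the ports, which holds the adhesive away. Check under angled light, and deburr or reject those parts. Dust and fingerprints do the same, so peel liners just before bonding and handle by the edges. Clean bare acrylic with mild detergent and water, then dry it fully. Avoid alcohol, which can craze cut edges.

Filling can also lift a good seal if the pipette tip is wedged in. Seat it lightly, keep the outlet clear and dispense slowly.

To distinguish these, inspect the bond before filling, then leave dyed buffer in spare devices for an hour. Silvery patches indicate poor contact, a halo around a port suggests a lip, and leakage only during injection points to pipetting. Try about twenty devices with the longer press and rest. If several still leak, try a fresh adhesive lot and send the supplier photographs.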